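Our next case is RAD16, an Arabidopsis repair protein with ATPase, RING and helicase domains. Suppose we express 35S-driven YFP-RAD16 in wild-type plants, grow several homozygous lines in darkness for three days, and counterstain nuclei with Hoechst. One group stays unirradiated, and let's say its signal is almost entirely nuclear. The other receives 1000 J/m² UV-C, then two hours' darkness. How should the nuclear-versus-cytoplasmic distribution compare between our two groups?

I start with where RAD16 works. It helps repair UV lesions in chromatin, and the fusion is already almost entirely nuclear. Recruitment to damage would therefore move it within the nucleus, with very little cytoplasmic protein left to import.

Could YFP have disabled the protein? Both groups carry the same fusion, but that would not cancel a defect that specifically blocked a UV response. To change my prediction, though, the tag would have to conceal substantial UV-triggered export, and I have no reason to expect a repair factor to leave while lesions remain. Clean nuclear accumulation argues against gross aggregation or abundant free YFP, although it does not prove repair activity.

What else differs between the groups? UV-C at this dose can injure superficial cells, increasing autofluorescence or Hoechst uptake. To mimic redistribution, that would need to produce substantial cytoplasmic signal in the YFP channel or widespread nuclear leakage. After only two hours, I expect little of either in intact cells, and Hoechst only marks where the nuclei are. Dark recovery also prevents photoreactivation and keeps both groups etiolated.

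I expect YFP-RAD16 to remain almost entirely nuclear in both groups, overlapping Hoechst across the lines, with no appreciable change in the nuclear-to-cytoplasmic ratio. Total brightness or the pattern inside nuclei could vary, but an unchanged distribution between compartments is fully compatible with a role in UV repair.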